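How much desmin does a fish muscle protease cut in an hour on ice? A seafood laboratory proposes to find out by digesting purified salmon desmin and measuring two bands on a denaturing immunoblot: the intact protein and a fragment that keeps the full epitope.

Each band's signal equals its molar amount times a response factor. Signal shares therefore equal molar shares only when the factors match. Among junctophilin-2 forms sharing an epitope they can differ widely, perhaps through unequal antibody binding, so desmin deserves checking.

Coomassie intensity divided by sequence mass approximates relative moles independently. Stain and blot dilutions of one digest, and calculate each factor as blot signal/relative moles. With matching factors, report fragment/(fragment + intact) directly. With unequal ones, divide each signal by its factor first, and report salmon cleavage only once that correction holds on another digest.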